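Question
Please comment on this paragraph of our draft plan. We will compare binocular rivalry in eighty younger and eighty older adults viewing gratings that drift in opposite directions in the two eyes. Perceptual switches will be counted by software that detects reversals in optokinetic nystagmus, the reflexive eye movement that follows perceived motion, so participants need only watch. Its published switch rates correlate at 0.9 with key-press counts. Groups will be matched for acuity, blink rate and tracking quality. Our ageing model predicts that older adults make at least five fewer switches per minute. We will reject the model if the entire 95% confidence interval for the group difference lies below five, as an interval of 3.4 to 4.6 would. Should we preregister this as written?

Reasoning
The rejection rule depends on an absolute number of switches, so the question is whether an interval of 3.4 to 4.6 could arise when the true difference is five or more. Sampling error is already covered by the interval. Poorer acuity, more blinking or worse tracking in older adults could distort the comparison, but the groups are matched on these. Slower key pressing is irrelevant because nobody responds manually.

That leaves the assumption that one detected reversal equals one perceptual switch. A correlation of 0.9 shows that people with high key-press counts also get high software counts, but it would be unchanged if every software count were halved. Detectors of this kind generally smooth the eye trace and ignore very brief reversals, so undercounting is plausible. If true rates were 20 and 15 per minute and the software caught 80% in both groups, it would report 16 and 12. The model would be correct, yet the measured difference of four could produce precisely the interval proposed for rejecting it.

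Matching cannot prevent this, since an equal proportional loss in both groups still shrinks their difference. A large sample only tightens the interval around the shrunken value. It is not known that this software undercounts, but nothing in the plan distinguishes that risk from a failed model, and a loss of just 8% would bring a true upper limit of five down to 4.6.

The scale therefore needs calibrating in a subset of each age group, using the study's own stimuli. Simultaneous key presses during rivalry would provide the comparison, with interleaved physical direction changes at realistic durations showing how many events the key presses themselves miss. The quantities needed are the slope and offset relating software counts to switches in each group.

The paragraph should not be preregistered as written. It should specify this calibration and reject the model only if the corrected interval, including calibration uncertainty, lies wholly below five switches per minute.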